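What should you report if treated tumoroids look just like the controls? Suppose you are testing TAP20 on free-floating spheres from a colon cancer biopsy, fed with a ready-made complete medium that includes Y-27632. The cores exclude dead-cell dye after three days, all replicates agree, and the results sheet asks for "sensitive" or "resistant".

This may be a false negative, because TAP20's core killing disappears in spheres grown with Y-27632. Labs get differing results, so test yours: regrow spheres with and without it, giving each set drug or vehicle. If neither responds, check TP53 and whether the drug blocks starvation-induced ATF4 in monolayers. Glutamine withdrawal cannot decide the matter, since inhibiting GCN2 may kill or protect starved cells. If unsupplemented vehicle spheres die or stall, enter "undetermined". If they stay healthy and only unsupplemented spheres respond, record both outcomes instead of "resistant".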